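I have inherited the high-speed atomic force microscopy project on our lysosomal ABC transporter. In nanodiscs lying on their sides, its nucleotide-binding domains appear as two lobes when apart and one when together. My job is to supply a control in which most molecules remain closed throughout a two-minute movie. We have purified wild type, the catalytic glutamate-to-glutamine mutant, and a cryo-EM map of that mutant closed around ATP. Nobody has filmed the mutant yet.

My first impulse is to use the mutant, but the map only tells me which state is common. I need to know how long each visit lasts.

Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening. The mutant can still back out of closure, with lifetime 1/k_reverse. If hydrolysis is quick and the opening rates are alike, I gain nothing. Bovine MRP1 reopens in about half a minute with or without the mutation, whereas mutant TmrAB holds for tens of minutes. Vanadate is another candidate, although it leaves some transporters mostly open. Using a tip in place of dyes changes none of this, so I will test both.

First, I will prepare mutant, wild type, and wild type with 1 mM orthovanadate, all in 5 mM Mg-ATP and saturating substrate. Vanadate goes with the active enzyme because it traps ADP after hydrolysis.

Next, I will preincubate for ten to twenty minutes. That interval is a guess, so I will scan fresh areas until the single-lobed fraction levels off, keeping all ligands in the chamber.

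Then I will record closed occupancy and individual closed dwells, filming for well beyond the untrapped dwell. Short movies would make everything look locked. Molecules that never close get reported but stay out of the kinetics.

Some dwells will end because the particle detaches or is destroyed. I will measure that irreversible loss separately and use 1/τ_closed = 1/τ_observed − k_loss. Repeating at a gentler force should show whether the tip itself promotes opening.

Finally, I will accept a trap only if it closes plenty of molecules and clearly outlasts untrapped wild type. The fraction remaining closed is exp(−t/τ_closed), so keeping more than half for 120 seconds requires a lifetime above about 175 seconds. If neither qualifies, I will use verified closed stretches of each movie as the control.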